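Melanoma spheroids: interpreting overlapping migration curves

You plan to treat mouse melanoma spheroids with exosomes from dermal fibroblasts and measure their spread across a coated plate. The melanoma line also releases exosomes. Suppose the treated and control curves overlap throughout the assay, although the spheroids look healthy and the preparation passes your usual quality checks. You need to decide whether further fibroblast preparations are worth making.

Retest with the recipients' secretion reduced before abandoning the preparation. Simple addition misses activity between sibling clones of diffuse midline glioma, where donor exosomes do not detectably affect untreated cells but partly restore migration slowed by the release inhibitor GW4869.

Choose a GW4869 dose that cuts vesicle release without costing viability. In glioma, 10 µM works with exosomes at 10 µg of protein per mL, replenished every one to two days. Run drug and DMSO in parallel, each with either exosomes or a mock isolate of medium never exposed to cells. Maintain the inhibitor, take daily images and divide migrated area by starting area. Subtract mock from exosome values within each pair.

Is this sure to reveal an effect? No. You can rely on partial rescue in those cultured glioma clones, but it isn't established for melanoma or unrelated donors. Here it is a test worth running, and the check is whether exosomes add clearly more migration under drug than under DMSO. If they do, keep making the preparation and describe it as active in inhibited cells.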